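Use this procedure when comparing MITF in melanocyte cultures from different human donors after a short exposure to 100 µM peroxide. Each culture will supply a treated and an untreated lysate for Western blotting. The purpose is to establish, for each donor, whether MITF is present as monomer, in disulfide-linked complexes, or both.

Bands arise only from protein that reaches the membrane and binds antibody. MITF's monomer band can fade almost completely while most protein detectable after in-gel reduction ran near that size.

1. Apply N-ethylmaleimide before lysis, to cap thiols.
2. Separate unreduced, because early reduction abolishes size differences.
3. Soak the lane in 500 mM DTT (65 °C, 15 minutes), to regain detection.
4. Rerun it sideways and blot, so released protein falls below the monomer's diagonal.
5. Since complexes may be undercounted, list each donor's species without percentages.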